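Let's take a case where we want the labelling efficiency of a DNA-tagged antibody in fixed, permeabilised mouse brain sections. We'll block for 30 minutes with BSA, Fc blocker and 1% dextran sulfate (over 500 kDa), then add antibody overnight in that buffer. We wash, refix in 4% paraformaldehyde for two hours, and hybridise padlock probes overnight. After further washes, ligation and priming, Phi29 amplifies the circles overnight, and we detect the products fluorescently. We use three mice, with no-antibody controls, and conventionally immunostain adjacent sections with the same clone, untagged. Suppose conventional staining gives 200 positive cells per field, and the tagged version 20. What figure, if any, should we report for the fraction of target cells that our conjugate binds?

Your 20 cells have passed through binding, tag retention, hybridisation, ligation and amplification, whereas the 200 needed only conventional staining. The ratio measures binding only if those extra steps reveal nearly every bound cell.

BSA and Fc blocker should be harmless to them, provided they are nuclease-free. Refixation could reduce tag accessibility, but formaldehyde adducts on DNA bases are largely reversible, and crosslinking holds the antibody through the washes, so I doubt it explains a tenfold loss. Conjugation could impair the antibody, particularly with heavy labelling, but these counts can't isolate that effect.

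The dextran sulfate concerns me most. It suppresses nonspecific sticking of the tag because it is a polyanion that mimics DNA, and that same property makes it a potent inhibitor of DNA-handling enzymes, including polymerases. You soak permeabilised tissue overnight in 1% of a very large polymer, which binds basic proteins and washes out slowly, and then crosslink the tissue around what remains. Later washes may well leave enough to inhibit Phi29, and possibly the ligase. That could make most antibody-bound cells invisible. Conventional staining needs neither enzyme, and your no-antibody controls would look clean whether amplification worked or not.

I wouldn't report a binding fraction. You can say that the complete protocol detected about 10% as many cells as conventional staining, with inhibited amplification my leading explanation. To measure binding, stain conjugate-treated sections with a fluorescent secondary and compare them with untagged antibody at the same concentration in the same buffer. Then compare amplification using your present block, no dextran sulfate, and a low-molecular-weight form of roughly 4 to 10 kDa, using sheared salmon sperm DNA and a tagged isotype control to manage and monitor background. If the secondary finds about 200 cells and changing the block restores the amplified signal, your conjugate was binding well all along.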